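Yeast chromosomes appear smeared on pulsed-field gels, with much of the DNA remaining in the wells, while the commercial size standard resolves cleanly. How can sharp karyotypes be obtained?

The likeliest cause is incomplete lysis or overloading of the plugs, since the clean standard clears the running conditions.

Remake them from freshly grown, early stationary cultures, because replicating chromosomes stay in the wells. Embed about 5 × 10⁷ cells per 100 µl plug, plus a threefold dilution. Digest with fresh Zymolyase 100T (1 mg/ml) and reducing agent for two hours at 37 °C, then with proteinase K (1 mg/ml) in 0.5 M EDTA and 1% sarkosyl for 24 to 48 hours at 50 °C. Wash four times in TE and load thin slices.

If only the dilute plug resolves, use fewer cells. If the wells clear but smearing persists, suspect nucleases, and harvest into cold 50 mM EDTA and embed promptly. Existing plugs can often be rescued by repeating the proteinase K digestion.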